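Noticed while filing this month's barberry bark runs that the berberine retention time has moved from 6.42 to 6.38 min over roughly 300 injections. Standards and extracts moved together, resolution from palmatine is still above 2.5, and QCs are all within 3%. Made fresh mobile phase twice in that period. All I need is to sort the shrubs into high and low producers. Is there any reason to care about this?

No, there is no reason to care about this. A shift of 0.04 min is about 0.6%, which is very good stability over 300 injections. Two fresh batches of mobile phase or slight column aging would easily account for it.

Your own checks cover what matters. Standards and extracts moving together supports the peak assignment, resolution above 2.5 means palmatine is well separated, and QCs within 3% show that quantitation is holding. Nothing needs rerunning or adjusting.

Go ahead and rank the shrubs by berberine per gram of dry bark. If any land within a few percent of your cutoff, call them borderline, since bark sampling is likely to vary more than your HPLC does.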